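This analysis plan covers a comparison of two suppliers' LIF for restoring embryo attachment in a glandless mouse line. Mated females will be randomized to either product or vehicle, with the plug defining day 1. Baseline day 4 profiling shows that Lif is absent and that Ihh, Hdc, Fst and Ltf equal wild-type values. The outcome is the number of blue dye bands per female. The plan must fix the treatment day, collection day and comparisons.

Blue bands arise when LIF acts on a progesterone-primed uterus, embryos attach, and nearby vessels leak dye. Counts therefore reflect uterine readiness as well as the product. Where progesterone responses are blunted, readiness can come late and day 4 treatment can make good protein look inactive. This line's progesterone targets and Ltf are already normal on day 4, so the conventional timing applies.

Females will receive 50 µg of their assigned LIF, or vehicle, intraperitoneally on the morning of day 4. Dye injection and collection will follow on day 5. A blinded observer will count bands, and COX2 staining will verify representative sites. Uteri without bands will be flushed. Those containing blastocysts will count as zero, and those without embryos will be listed separately.

The female is the unit of analysis. We will estimate each product's difference from vehicle in mean band count, then the difference between products, all with 95% confidence intervals. Conclusions will cover attachment only, since this endpoint does not measure decidual development or live birth.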